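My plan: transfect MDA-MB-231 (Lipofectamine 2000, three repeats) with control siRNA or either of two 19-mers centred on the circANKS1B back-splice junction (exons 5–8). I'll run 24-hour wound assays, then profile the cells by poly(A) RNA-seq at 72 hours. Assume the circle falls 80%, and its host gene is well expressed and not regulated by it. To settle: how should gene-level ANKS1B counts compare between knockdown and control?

Let's follow a linear ANKS1B message through the experiment. It is spliced, polyadenylated and exported, and within hours of transfection it starts meeting Argonaute loaded with our junction guide. Could it be silenced along with the circle? It does carry both halves of the target, but the end of exon 8 is joined to exon 9, and the start of exon 5 follows exon 4. Our centred 19-mer therefore finds only nine or ten matching bases at either site. At exon 8, the guide lacks the seed pairing it needs to take hold. At exon 5, the seed can bind, but pairing runs out around the cleavage position, so Argonaute should let go without cutting. We could get some microRNA-like repression, but a lone seed site in coding sequence, swept by ribosomes, is usually weak. Substantial loss would need the neighbouring exon to continue the match by chance, which we can check from the sequence.

Now we follow the circle. It presents all nineteen bases together, gets cut and decays over the next day or two. Meanwhile, the cells are scratched and migrate in both arms, and since the circle does not regulate its host, the linear message keeps being made and degraded as before.

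At 72 hours we lyse the cells, and both molecules meet oligo(dT). Could losing circle reads from exons 5–8 pull down the gene total? The message is captured by its tail, while the tailless circle mostly washes away. Even a 10% drop would require circles to supply about an eighth of the control counts, which is implausible after poly(A) selection with a well-expressed host.

We should therefore see essentially unchanged gene-level ANKS1B counts with either siRNA, with a log2 fold change near zero. The 80% knockdown will be effectively invisible in these libraries, so we confirm it by junction RT-qPCR on random-primed total RNA saved before selection.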